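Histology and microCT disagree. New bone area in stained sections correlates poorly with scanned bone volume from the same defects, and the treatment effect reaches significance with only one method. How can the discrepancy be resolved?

Most likely the methods sample different bone, since a few sections represent patchy healing poorly. Match each section to its microCT slice and compare bone area within identical boundaries, blinded to treatment.

- If matched slices agree, sampling is responsible. Measure five or more evenly spaced levels across each defect.
- If microCT reads higher, suspect radiopaque scaffold, a low threshold or section tearing. Scan an unimplanted scaffold and reset one threshold for all groups.
- If histology reads higher, suspect poorly mineralized bone, coarse voxels or fibrous tissue scored as bone. Undecalcified von Kossa sections distinguish mineral from osteoid.
- If only histology shows the effect, old bone and regions the treatment missed may dilute it on microCT. In skull defects, trace outer, edge and dural new bone separately, since dural bone can dominate.

Then compare effect sizes and confidence intervals, because similar effects can fall on either side of significance. Report both methods, keeping your prespecified endpoint primary.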